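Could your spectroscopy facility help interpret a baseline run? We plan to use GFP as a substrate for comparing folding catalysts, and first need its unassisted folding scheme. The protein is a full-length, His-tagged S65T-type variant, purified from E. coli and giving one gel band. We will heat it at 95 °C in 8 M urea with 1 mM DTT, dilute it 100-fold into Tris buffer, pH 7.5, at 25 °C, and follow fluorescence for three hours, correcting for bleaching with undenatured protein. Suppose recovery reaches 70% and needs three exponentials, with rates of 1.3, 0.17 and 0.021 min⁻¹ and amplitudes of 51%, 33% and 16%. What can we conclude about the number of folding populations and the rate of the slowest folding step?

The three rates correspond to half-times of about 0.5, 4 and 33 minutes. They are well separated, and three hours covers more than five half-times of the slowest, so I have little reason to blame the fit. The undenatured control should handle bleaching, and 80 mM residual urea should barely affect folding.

Does every phase have to be folding, though? Fluorescence needs both a folded barrel and a finished chromophore, and half an hour is a typical timescale for chromophore oxidation. A mature chromophore survives unfolding, so what matters is whether every molecule started with one.

Nothing here establishes that. Misfolded, immature GFP would carry the same His tag and run in the same gel band. Hot urea could give it another chance to fold and then mature, which the undenatured control never gets. It would need to supply only about 11% of the original signal. Reasoning identifies this risk, but cannot tell us how much immature protein your preparation holds. Proline isomerization usually takes seconds to minutes, which suits the middle phase better.

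I would read the trace as two folding populations, conventionally those with correct and incorrect proline isomers, in a ratio of 51 to 33, or about 60:40. The slowest folding step is then 0.17 min⁻¹, and the 0.021 min⁻¹ phase is probably maturation. To check, denature the same protein with 5 mM dithionite to reduce its chromophore, dilute into aerated buffer without dithionite, and measure reoxidation. I am moderately confident now, and a rate near 0.021 min⁻¹ would make me much more so.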